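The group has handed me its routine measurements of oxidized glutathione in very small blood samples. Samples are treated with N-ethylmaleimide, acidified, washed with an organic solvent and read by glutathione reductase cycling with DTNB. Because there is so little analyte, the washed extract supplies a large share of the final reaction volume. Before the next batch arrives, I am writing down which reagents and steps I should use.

The large share of extract is what matters, because any solvent dissolved in it reaches the reductase barely diluted. That is probably why the customary dichloromethane wash costs about half the rate, and chloroform and ethyl acetate cost still more. Washing my standards likewise would remove the bias but recover no sensitivity. I will therefore remove the N-ethylmaleimide with three extractions, each using five volumes of 1-octanol, and keep the lower aqueous layer. Octanol hardly dissolves in water, so about 95% of the rate survives with no evaporation step. My standards will get identical treatment.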